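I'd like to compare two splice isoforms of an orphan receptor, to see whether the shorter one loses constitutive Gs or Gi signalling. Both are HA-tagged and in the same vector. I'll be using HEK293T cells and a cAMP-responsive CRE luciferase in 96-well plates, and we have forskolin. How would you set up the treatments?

You have two activities to compare through one signal, and a change in one contributor is easily obscured by another. In dye-loaded hair cells of the ear, a persistently bright region, probably trapped dye, masks falling calcium elsewhere in the cell. Your contributors actively oppose each other, with Gs raising cAMP and Gi lowering it. An isoform that activates both could therefore seem to have lost all function.

Don't settle on one forskolin concentration, because a flat reading there excludes neither pathway, even with headroom. Titrate each isoform against matched vector, starting with 0, 5 and 50 µM. A dual-coupled one may go from stimulating through silent to suppressing. Then compare their Gs activity with Gi blocked by pertussis toxin at submaximal forskolin, and their Gi activity in Gαs/olf knockout cells, checking both interventions with known constitutive receptors.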